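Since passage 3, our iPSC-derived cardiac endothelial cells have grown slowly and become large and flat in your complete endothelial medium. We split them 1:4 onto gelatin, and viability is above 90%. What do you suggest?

Your cells are most likely becoming senescent, which is common in iPSC-derived endothelium after a few passages. Senescent cells stay alive, so high viability fits. They rarely recover, so I'd restart from an earlier vial or a fresh differentiation with these changes.

1. Split 1:2, or seed 15,000 to 20,000 cells per cm², when cultures reach 80 to 90% confluence. A 1:4 split can leave them too sparse and demands more divisions per passage.
2. Add 5 to 10 µM SB431542 during expansion, because TGFβ signalling promotes both arrest and mesenchymal drift. Wash it out before TGFβ-related experiments.
3. Replace gelatin with fibronectin at about 10 µg/mL for better attachment, and keep dissociation brief.
4. Feed every other day with recently supplemented medium, warming only what you need, since growth factors decay.

To check, stain current and early-passage cells for senescence-associated β-galactosidase while subconfluent, alongside EdU, VE-cadherin and SM22. High β-galactosidase with little EdU supports senescence. Loss of VE-cadherin with rising SM22 suggests mesenchymal drift or contaminating cells, in which case enrich with CD144 beads and keep the inhibitor in.

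If they still stall, bank at passage 1 and plan experiments for passages 2 to 3. If early-passage cells also struggle, or the change coincided with a new bottle, compare another medium lot and send us the lot numbers.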